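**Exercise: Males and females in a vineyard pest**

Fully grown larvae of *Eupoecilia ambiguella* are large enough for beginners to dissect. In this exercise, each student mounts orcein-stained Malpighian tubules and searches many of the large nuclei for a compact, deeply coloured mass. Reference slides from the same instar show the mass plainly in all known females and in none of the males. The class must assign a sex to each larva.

The mass consists of W chromosome copies, and its absence indicates a male only if females of that species and stage reliably display it. Another vineyard moth, *Lobesia botrana*, fails this condition in the fifth instar, when the body can shrink or vanish, so younger larvae or gonads are needed. In *E. ambiguella*, however, the body remains large and single at high ploidy, as the reference slides show. Score these larvae in the usual way. A consistent body means female, and a well-stained preparation without one means male.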